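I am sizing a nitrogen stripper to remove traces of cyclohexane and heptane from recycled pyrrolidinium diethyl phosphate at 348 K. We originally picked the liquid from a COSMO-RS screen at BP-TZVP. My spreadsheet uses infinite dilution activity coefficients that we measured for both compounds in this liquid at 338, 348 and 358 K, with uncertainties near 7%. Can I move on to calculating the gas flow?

Yes, you can. Both coefficients were measured in your solvent at the operating temperature, so the screening calculation contributes no error to the sizing.

You would need to compare levels by solute family if predictions supplied those numbers. With this anion, hydrocarbons tend to come out somewhat low at BP-SVP-AM1, the cheapest and usually closest level, and lower at BP-TZVP. BP-TZVPD-FINE suits alcohols, ketones and ethers but puts alkanes around ten times too high. Labs do not all agree on that pattern, so check it against your data if you ever add an unmeasured compound.

For now, follow the ordinary procedure.

1. Calculate K = γ∞Psat/P for each compound, using its vapor pressure at 348 K and the column pressure.
2. For fractional removal f with clean nitrogen, calculate the minimum molar gas flow as fL/K, where L is the molar liquid flow.
3. Take the larger requirement, add your normal operating margin, and obtain the stage count from the Kremser equation.
4. Confirm that removal remains adequate with γ∞ reduced by your measurement uncertainty.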